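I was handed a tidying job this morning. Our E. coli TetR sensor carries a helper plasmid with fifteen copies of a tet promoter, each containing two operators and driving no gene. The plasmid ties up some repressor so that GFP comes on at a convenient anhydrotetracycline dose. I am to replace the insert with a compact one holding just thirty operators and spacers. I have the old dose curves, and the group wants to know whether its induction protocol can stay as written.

Thirty operators replace thirty, but I should not expect the same sensor. TetR is sequestered more effectively by bare operators than by those within promoters. My new insert will probably leave less free repressor, giving more leak, lower fold induction and a midpoint at less inducer.

Does it matter that the old promoters drive nothing? They can still initiate transcription, which may disturb binding. That explanation is unproven, and spacing could contribute, so I have no conversion factor to borrow.

To preserve the protocol, I probably need fewer sites. I will build 5, 10, 20 and 30 operators with varied 10–30 bp spacers, no sigma factor binding elements and a downstream terminator, all on the existing backbone. I will titrate them beside the old plasmid and the empty vector, including zero inducer and several dilutions below our usual lowest dose. Then I will plot midpoint, leak and fold induction against sites per cell and pick the shortest array that matches the old response. Until then, I cannot promise that the protocol holds.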